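Dear student,

A gentle spin through a density gradient is enough to make neutrophils release some of their myeloperoxidase. Certain blood analysers recognise them by that enzyme, and so file the depleted ones under monocytes. The neutrophil count drops although those cells are still in the tube.

Likewise, probes that bind T cell receptors can find fewer specific cells in a tumor than a cytokine test does, probably because impaired cells grip the probe poorly. The mechanisms differ, but each method treats a changeable property as proof of identity. That brings me to your plan.

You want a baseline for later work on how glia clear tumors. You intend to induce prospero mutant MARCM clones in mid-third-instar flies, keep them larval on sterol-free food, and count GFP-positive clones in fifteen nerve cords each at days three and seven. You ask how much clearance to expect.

GFP is your changeable property, and a week of arrested development is what may change it. A clone that faded completely would enter your table as cleared, and you might go hunting for glia that had eaten nothing.

I can't give you a percentage, but expect apparent regression. By a week, late-induced prospero neuroblasts look quiescent, and many have lost GFP, probably from reduced transcription, though they still stain for Miranda.

Please induce sparsely and find your tumors as clusters of supernumerary Miranda-positive cells, checking that uninduced animals have none. At both times, record clusters per cord, including wholly dark ones, then cells per cluster, and finally the share that are green.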